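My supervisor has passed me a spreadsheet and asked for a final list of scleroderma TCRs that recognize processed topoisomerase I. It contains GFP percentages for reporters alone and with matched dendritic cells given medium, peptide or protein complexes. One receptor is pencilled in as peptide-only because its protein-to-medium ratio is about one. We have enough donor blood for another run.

I need the raw medium value before accepting that label. Topoisomerase I is in the dendritic cells already, and if they present it, I'm dividing by the very response I want to find.

The remaining blood should go toward two checks. I'll compare class II blockade against isotype on medium-only and complex-fed cells, and I'll add PBMCs as presenters. If the reporter is dark alone but bright and blockable on untreated dendritic cells, I'll keep it and look for a protein-dependent rise on PBMCs. Endogenous presentation stays provisional until other donors and knockdown support it.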